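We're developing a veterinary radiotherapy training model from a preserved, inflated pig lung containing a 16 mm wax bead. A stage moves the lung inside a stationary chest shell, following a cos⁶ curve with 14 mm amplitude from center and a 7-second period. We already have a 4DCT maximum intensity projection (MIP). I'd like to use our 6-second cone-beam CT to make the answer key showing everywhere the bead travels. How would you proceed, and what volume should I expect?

First establish whether the fast scan can show the whole path. With motion that dwells at exhale, other positions enter few projections. Beyond a certain travel, the contour abruptly collapses to little more than the bead at exhale, so allowing for a slightly shortened tip would be inadequate.

1. **Calculate both outcomes.** For diameter d = 1.6 cm, the static volume V = πd³/6 is 2.1 cc. With amplitude A = 1.4 cm, the swept volume V + πd²A/2 is 7.8 cc, which the MIP should approach. A collapsed contour would be around 1.2V, or 2.6 cc.

2. **Locate your transition.** This matters most. A 2 cm target keeps its envelope through 10 mm amplitude and loses most of it from 15 mm. Your 28 mm travel well exceeds the bead's diameter, making collapse plausible. However, the evidence covers one size and one scanner model in a periodic phantom, so your estimates are provisional. Scan from 4 to 14 mm amplitude in 2 mm steps, without interpolating.

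3. **Keep the waveform fixed.** A sinusoid retains much more of the envelope and would falsely reassure you. Leave metal artifact reduction off, since it can bring collapse on earlier. Changing the period or reconstruction algorithm is unlikely to help.

4. **Standardize the outlines.** Apply a −600 HU threshold, then remove artifacts manually in one fixed lung window.

5. **Repeat each acquisition.** Your cycle outlasts the scan, so the volume can depend on the starting phase.

6. **Compare with the MIP.** Register on the stationary shell. Dice overlap near 0.8 suggests a complete envelope, while 0.3–0.5 suggests collapse. A dense, convincing outline does not prove completeness.

7. **Confirm with a 60-second scan.** It should come close to the MIP volume.

If the fast contour has collapsed, build your answer key from the MIP, backed by the slow scan.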